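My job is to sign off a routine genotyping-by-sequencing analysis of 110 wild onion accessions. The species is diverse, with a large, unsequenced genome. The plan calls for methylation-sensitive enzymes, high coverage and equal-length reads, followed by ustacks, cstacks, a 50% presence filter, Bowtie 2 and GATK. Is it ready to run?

I see no check on the point where individual results become a shared list. If entries go missing there, a completeness filter will tidy away the traces, and I'll get a clean but much smaller table.

That point is cstacks, which can silently lose most shared tags. High coverage may make matters worse, perhaps because errors make real loci resemble repeats. I might accept a fraction of the available markers as all these onions offer. The evidence is from a few plants and older versions, so I'll keep cstacks as a comparison.

Before signing, I'll make two changes. The merge will be a second ustacks run, with `-m 1 -M 2 -N 4`, on pooled consensus sequences carrying their accession names. Then, after keeping tags found in 55 or more accessions, I'll collapse those at least 98% identical, so Bowtie 2 can't send two alleles to different references and erase their SNP.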